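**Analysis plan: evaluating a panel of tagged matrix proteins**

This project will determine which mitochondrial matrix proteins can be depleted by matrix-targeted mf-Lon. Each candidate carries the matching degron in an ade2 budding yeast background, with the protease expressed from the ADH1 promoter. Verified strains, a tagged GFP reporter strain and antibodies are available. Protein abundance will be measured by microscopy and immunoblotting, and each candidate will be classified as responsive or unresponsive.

**Eligible samples.** Only adenine-depleted cultures will be scored. In ade2 yeast, degradation is detectable only after adenine becomes limiting and growth slows, despite constitutive protease expression. A conventional mid-log harvest, supplemented YPD or synthetic medium with 50 mg/L adenine could make every candidate look unresponsive.

**Culture.** The medium will contain 0.67% yeast nitrogen base without amino acids, 2% glucose and 19 mg/L adenine, plus leucine at 380 mg/L, each other standard amino acid at 76 mg/L and para-aminobenzoic acid at 7.6 mg/L. Strains carrying ura3 will receive 76 mg/L uracil. Fresh colonies will grow in 5 mL in 50 mL tubes at 30°C and 180 rpm for 16–18 hours. We will neither dilute them back nor suppress their pigment with adenine.

**Verification.** Before harvest, cultures must have reddened and the parallel reporter strain must have lost GFP signal. Otherwise, the batch will be repeated without classifying its candidates. Vacuolar fluorescence in the mCherry channel is expected from the pigment.

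**Comparison.** Protease-free and degron-free controls will be harvested simultaneously, because untagged mitochondrial GFP brightens during induction. The fraction remaining will equal the normalized target signal with protease divided by that without it. Reproducible loss requiring both protease and degron will count as a response. Proteins with additional locations will be blotted from isolated, proteinase K-treated mitochondria.

**Timing.** Responsive strains will be grown with 50 mg/L adenine to OD600 1.2–1.5, sampled, washed and resuspended near OD600 3 with 1% glucose and 0–2 mg/L adenine. We will sample hourly, anticipating loss after 2–3 hours and a harvest near 4 hours.

**Interpretation.** The adenine requirement is unexplained and rests largely on W303 reporter imaging, so high-adenine cultures will check it in our strains. Because ADH1-driven protease alters nucleoids and mildly impairs respiratory growth, functional follow-up will use the gentler, less efficient PIM1 replacement with a protease-only control.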